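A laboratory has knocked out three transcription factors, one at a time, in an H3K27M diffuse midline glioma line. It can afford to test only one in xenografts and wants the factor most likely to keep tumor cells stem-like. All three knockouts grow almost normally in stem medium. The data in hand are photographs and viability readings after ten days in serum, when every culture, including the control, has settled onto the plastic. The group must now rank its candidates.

The ranking should wait until the cultures have spent four to five weeks in serum. Early attachment is common to controls and knockouts. Only after two to three weeks of increased death may rare control cells regrow floating spheres, and a knockout that looked ordinary on day ten may produce none.

Begin with cells that have never met serum, because acquired resistance takes about ten weeks to fade. Seed one million dissociated cells per uncoated T25 in DMEM/F-12 with 10% FBS, omitting B27 and growth factors. Small wells may hold too few resistant cells. Maintain parallel stem-medium cultures to detect general unfitness.

Carry the flasks through the die-off without passaging. Feeding has not been optimized, but changing half the medium twice weekly is reasonable, provided floating cells are returned. Image weekly, and fix the counting day with a control pilot. Count floating spheres in ten random fields per flask in three independent experiments:

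Spheres per flask = mean spheres per field × flask area ÷ field area.

Collect RNA at baseline, day 3 and week 10. At the last harvest, separate spheres from adherent cells and measure the target protein, OLIG1 and FN1. Adherent controls can silence the factor, so pooling the fractions or discarding the spheres makes controls resemble knockouts. At weeks eight to ten, also replate each fraction in stem medium and in serum, following viability and sphere formation for a month.

Favor the candidate whose loss most clearly prevents regrowth. Confirm it with a guide-resistant copy, accepting that rescue may be partial. To check for a pre-existing resistant subclone, repeat the assay on 10 to 20 cultures grown from one to three cells each. Spheres in nearly all controls support plasticity.

The link to xenograft growth rests mainly on one factor in two lines, so the ranking remains provisional. If controls form no spheres within a few months, rank by another assay.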